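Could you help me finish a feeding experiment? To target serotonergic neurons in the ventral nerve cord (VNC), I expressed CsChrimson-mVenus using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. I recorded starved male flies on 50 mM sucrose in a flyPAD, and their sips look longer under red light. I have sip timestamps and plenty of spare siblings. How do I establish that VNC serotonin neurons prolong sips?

Start with the brain. Your combination can leave expression in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells sit where known sugar-responsive neurons do, so you could be crediting the VNC with their effect.

1. Dissect several siblings of the exact behavioral genotype. Stain brains and cords for mVenus and serotonin, and count labeled SEL and PLP cells. Assume they are included until shown otherwise.

2. Run the intersection alongside full Trh-Gal4 and brain-restricted Trh-Gal4 with tsh-Gal80. The two restricted genotypes may share brain cells.

3. Test flies fed and after about 24 hours of starvation. Trigger two seconds of light on food contact, since VNC serotonin slows walking. Titrate intensity, and include unlit siblings and illuminated genetic controls.

4. Analyze sip duration and inter-sip intervals separately. For roughly normal data, calculate Cohen's d, the mean difference divided by the pooled standard deviation. Otherwise calculate Cliff's delta, P(test > control) − P(test < control).

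5. Compare directions across genotypes and hunger states. Even if brain-restricted activation shortens sips, your effect could arise in the brain, because a small subset can oppose the whole population.

6. Name all labeled groups. If the staining and behavior hold up, write: "Joint activation of serotonergic VNC, SEL and PLP neurons prolonged sips in starved males."

To narrow the location, activate SEL neurons with a selective driver, or remove the remaining brain expression and repeat the assay. You can credit the VNC only if longer sips persist when imaging shows no brain expression.

Do not credit the SEL cells yet either. The evidence is limited to males eating sucrose, their identity rests on position, and the three groups have not been tested apart. An indirect effect of slower walking also remains possible.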